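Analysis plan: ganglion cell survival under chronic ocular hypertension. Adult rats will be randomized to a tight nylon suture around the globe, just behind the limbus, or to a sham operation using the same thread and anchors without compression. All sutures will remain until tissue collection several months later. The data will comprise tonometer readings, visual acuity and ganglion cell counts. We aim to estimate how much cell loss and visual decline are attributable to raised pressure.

Sham definition. Sham loops will be very loose, with visible gaps above the conjunctiva after the final throw. Any lying flat will be retied. A flat loop can admit forceps and leave pressure initially normal, yet roughly double it within three to five weeks, even in adults. The resulting cell loss in controls would shrink our estimated effect. Because no gap size is established, we will copy photographed pilot loops that stay normotensive for at least five weeks.

Acceptance. Pressure will be measured weekly in every group until the endpoint, awake and at a fixed hour. A sham eye qualifies if at least 80% of its readings are below 20 mmHg. This cutoff will be checked against baselines and fixed before surgery. We will inspect each eye's trend and report all exclusions.

Numbers. Fellow eyes tend to respond alike, so sample size will be counted in animals. Spares will cover loose shams that become hypertensive anyway.

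Comparisons. Cell counts will be compared with accepted shams. Acuity will be compared with both shams and baseline, since loose sutures can also reduce it.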